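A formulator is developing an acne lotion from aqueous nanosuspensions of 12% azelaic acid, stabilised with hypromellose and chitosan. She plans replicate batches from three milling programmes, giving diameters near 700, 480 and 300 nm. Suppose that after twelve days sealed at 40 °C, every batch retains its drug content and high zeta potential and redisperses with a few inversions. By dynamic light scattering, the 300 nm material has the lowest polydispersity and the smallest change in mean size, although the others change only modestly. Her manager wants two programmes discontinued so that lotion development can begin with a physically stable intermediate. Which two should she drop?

The obvious choice is to keep the 300 nm material, so I should ask what the evidence excludes. Retained content argues against degradation, while high zeta potential and easy redispersion argue against serious aggregation or caking. None of these rules out drug moving between crystals through the water.

Azelaic acid dissolves at roughly two grams per litre at room temperature, and considerably more when warm. That is high for a nanosuspension, and its acidity lets it protonate chitosan, which can draw more into solution. The finest particles dissolve most readily and feed larger ones, and cooling from 40 °C supplies more material for growth. Hypromellose may slow this, but charge will not stop it. The hardest-milled batch could therefore be growing coarse crystals fastest.

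Would light scattering notice? Crystals tens of micrometres long settle out of the beam or fall outside its useful range. The remaining fines can give a steady mean and a narrow distribution while holding a shrinking share of the drug. Diluting a 12% suspension a hundredfold in water could also dissolve much of the sample during measurement. Coarse crystals would still count in the content assay and could resuspend on inversion. So the best-looking result is compatible with either good stability or substantial hidden growth, and the modest differences cannot safely rank the programmes.

I would drop none on these data. I think hidden crystal growth is a substantial risk, although I cannot say which batch suffers most. She should examine the aged batches undiluted, including any sediment, by polarised light microscopy against fresh material, and measure the coarse volume fraction by laser diffraction in filtered, drug-saturated vehicle. That should take only a day or two. She can then discontinue the two with the most coarse growth, keeping 300 nm if all are clean, or reformulate if all have grown large crystals.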